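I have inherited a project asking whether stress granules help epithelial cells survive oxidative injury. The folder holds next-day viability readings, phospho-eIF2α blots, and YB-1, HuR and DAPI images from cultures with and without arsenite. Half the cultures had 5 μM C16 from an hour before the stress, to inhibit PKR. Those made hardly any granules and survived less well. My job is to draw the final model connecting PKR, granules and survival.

My first arrow would run from PKR to granules, and everything else hangs on it. Can I defend it? Arsenite mostly uses HRI, yet this much C16 can wipe out granules with eIF2α still fully phosphorylated. If the blots show that, the block sits downstream or alongside.

What else does C16 do? It pushes HuR and TIA-1 out of the nucleus, as actinomycin D does. Those proteins might soak up the mRNA that would otherwise condense. That rests on correlation in a single cell line, so I need to look in ours.

I'll start with mean nuclear HuR over mean cytoplasmic HuR, cell by cell, for drug alone and drug plus arsenite. A drop relative to vehicle means relocation. Then I'll see whether it tracks YB-1 granule signal, taking total granule area times the granules' mean intensity above nearby cytoplasm.

If it does, my survival arrow is shaky too, since redistributed RNA-binding proteins could affect viability themselves. I'll leave both arrows dashed and ask for a PKR knockdown with the same readouts.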